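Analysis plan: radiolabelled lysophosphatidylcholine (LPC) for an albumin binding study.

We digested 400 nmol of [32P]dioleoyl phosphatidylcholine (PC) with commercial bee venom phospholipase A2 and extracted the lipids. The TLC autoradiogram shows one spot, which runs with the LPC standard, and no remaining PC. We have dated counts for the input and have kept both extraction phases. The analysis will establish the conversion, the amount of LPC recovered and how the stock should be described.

The data will be analysed as an ordinary conversion of PC to LPC and fatty acid.

That reading would need checking if the substrate were phosphatidic acid. Bee venom preparations can carry an apparent phosphatase activity that turns lysophosphatidic acid into monoglyceride, which has lost its 32P and cannot be seen on the film. However, that reaction removes an exposed phosphate monoester. Our substrate is PC, and in both PC and LPC the phosphate is a diester capped by choline. The side reaction does not apply, so no dephosphorylation correction or search for monoglyceride is planned.

1. We will subtract background, correct all counts to one date using the 14.3-day half-life of 32P, and scale each aliquot to the volume it came from.

2. We will calculate specific activity as total input counts divided by 400 nmol. Each LPC molecule keeps the single phosphorus of its parent, so this value also applies to the product.

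3. We will calculate conversion as LPC signal divided by the sum of the LPC and PC signals. If PC is at background, digestion will be reported as complete within the detection limit.

4. We will calculate recovered LPC as organic-phase counts, multiplied by the fraction of the lane signal in LPC, divided by specific activity. Dividing that amount by 400 nmol gives the fractional yield.

5. We will count the aqueous phase to account for extraction losses, since LPC is partly water-soluble. If a useful amount remains there, we will recover it with water-saturated butanol, pool the extracts and recount.

6. We will report concentration as recovered LPC divided by the final stock volume.

The stock will be described as LPC plus oleic acid, with one mole of fatty acid formed per mole of PC digested. Because albumin also binds oleic acid, the binding study will include a matched fatty acid control.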